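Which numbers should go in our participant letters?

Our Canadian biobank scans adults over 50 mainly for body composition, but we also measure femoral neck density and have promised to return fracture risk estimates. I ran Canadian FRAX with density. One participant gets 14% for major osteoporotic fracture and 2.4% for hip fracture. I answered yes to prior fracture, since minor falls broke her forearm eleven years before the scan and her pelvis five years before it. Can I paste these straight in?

Those percentages come from a calculator that receives the same "yes" whether someone has broken one bone or several, at any site. Density does not make up for the lost detail, so estimates run low after multiple or clinical vertebral fractures.

Your participant has two, so report about 18% (14 × 1.3) for major fracture and 4.1% (2.4 × 1.7) for hip fracture. That takes her past the usual 3% hip threshold.

Use those two factors for anyone with at least two separate, clinically diagnosed low-trauma fractures outside the skull, neck, hands, ankles and feet. If the only fracture was a clinical vertebral one, apply just the 1.3 to major fracture risk. Never stack it. Any other single fracture, even a hip, needs no change.

All fractures must predate the scan by over two years, and symptomless vertebral findings are not covered. Show the original figures too, and call the adjusted ones approximate. Validation is internal only and mostly in women, and the hip factor is particularly uncertain.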